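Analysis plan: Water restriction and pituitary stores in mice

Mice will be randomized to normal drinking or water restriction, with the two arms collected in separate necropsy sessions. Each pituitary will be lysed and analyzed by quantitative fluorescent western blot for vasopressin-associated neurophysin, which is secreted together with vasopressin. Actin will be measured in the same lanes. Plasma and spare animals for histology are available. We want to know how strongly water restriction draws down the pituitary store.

A hasty result would count a neural lobe left in the skull as neurophysin secreted into the blood. Nearly all pituitary neurophysin lies in that small lobe, whereas actin comes from the entire gland. Losing the lobe can erase most of the target band while actin looks normal, and loading equal protein hides the loss further. If one session has rougher dissections, the error becomes a treatment effect. Such errors can be large: missing the hormone-rich bars of a crab pericardial organ can resemble about 95% depletion.

1. We will double-label sections for neurophysin and candidate recovery markers. Only a marker concentrated in the same region, and unaffected by treatment, may serve as a dissection control. Actin will indicate loading only.

2. As the principal safeguard, each gland will be photographed before lysis and scored for a complete neural lobe by someone unaware of its group. Anatomy alone will decide exclusion, and exclusions will be tabulated by arm.

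3. Additional control glands will be processed either whole or with the neural lobe deliberately removed. If removal reproduces the treatment difference, unscored lysates will not count as evidence of depletion.

4. For intact glands taken immediately at the end of treatment, signals within the linear range will be scaled to the whole lysate. Net depletion per gland will be 1 − (restricted / control). Separate glands will be stained to determine whether terminals remain in place with reduced contents.

5. Secretion will be tested by measuring plasma vasopressin at several times during restriction. Immunoreactivity must co-elute with synthetic vasopressin on HPLC, because nonspecific material can inflate readings.

6. Plasma concentration × plasma volume will give the circulating amount, with 1 pM equal to 1 fmol/ml. Comparison with vasopressin assayed in intact control glands will show whether stores could supply it. Because clearance is ignored, this will not estimate the fraction secreted.

Should lobe integrity prove unverifiable, we will present signal per gland, state that unequal recovery could explain the contrast, and withhold percentages.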